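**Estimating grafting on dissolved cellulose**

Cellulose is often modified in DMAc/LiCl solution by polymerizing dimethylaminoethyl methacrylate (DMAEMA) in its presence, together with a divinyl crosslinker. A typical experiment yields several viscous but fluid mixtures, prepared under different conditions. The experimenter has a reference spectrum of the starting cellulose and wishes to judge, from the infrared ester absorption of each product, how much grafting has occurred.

Remove the suspended microgel before any water is added. Dilute the mixture fivefold with DMAc containing about 6.6 wt% LiCl, centrifuge for 10 minutes at about 1,450 × g, and pass the supernatant through a 10–16 µm frit. Crosslinked PDMAEMA particles, some 30 µm wide, separate readily at this stage. Direct precipitation embeds them in cellulose, beyond the reach of even Soxhlet extraction, and can raise apparent grafting by an order of magnitude.

Precipitate the filtrate in excess deionized water, soak for five days with changes every second day, and vacuum-dry to constant mass. The intensity ratio I(1724 cm⁻¹)/I(897 cm⁻¹) is a relative grafting index, although it cannot prove covalent bonding.

Wash, dry and weigh the pellet too. Its spectrum should lack the 897 cm⁻¹ cellulose band; otherwise the filtrate may be unrepresentative. Evidence on the size of the bias is limited, so measure it against an unseparated portion. Low monomer feeds may give too few particles to collect, and the procedure is unsuitable for complete gels or undissolved cellulose.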